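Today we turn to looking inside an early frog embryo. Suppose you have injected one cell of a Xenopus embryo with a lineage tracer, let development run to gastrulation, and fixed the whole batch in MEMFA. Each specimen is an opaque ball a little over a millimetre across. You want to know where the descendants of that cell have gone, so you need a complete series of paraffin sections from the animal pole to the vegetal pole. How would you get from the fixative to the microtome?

The step to remember is that these embryos spend the whole night in xylene. Your histology course taught you that long xylene makes tissue brittle, so for something this tiny you would probably allow half an hour. But early embryos are packed with yolk, and yolk is a reason to clear for longer. It may exchange solvents slowly, so that brief clearing leaves alcohol behind and wax cannot enter.

After at least an hour of fixation, give them 24 hours in 70% ethanol, an hour in absolute ethanol and an hour in absolute isopropanol. Then clear in pure xylene for 12–16 hours, using room temperature as your default. Next morning, infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm.

The improvement rests on qualitative experience from one laboratory, and the explanation is untested, so cut spare siblings first. Look for vegetal yolk that stays in place and an unbroken blastocoel roof. If the middle drops out, suspect incomplete dehydration, clearing or infiltration before you blame too much xylene.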